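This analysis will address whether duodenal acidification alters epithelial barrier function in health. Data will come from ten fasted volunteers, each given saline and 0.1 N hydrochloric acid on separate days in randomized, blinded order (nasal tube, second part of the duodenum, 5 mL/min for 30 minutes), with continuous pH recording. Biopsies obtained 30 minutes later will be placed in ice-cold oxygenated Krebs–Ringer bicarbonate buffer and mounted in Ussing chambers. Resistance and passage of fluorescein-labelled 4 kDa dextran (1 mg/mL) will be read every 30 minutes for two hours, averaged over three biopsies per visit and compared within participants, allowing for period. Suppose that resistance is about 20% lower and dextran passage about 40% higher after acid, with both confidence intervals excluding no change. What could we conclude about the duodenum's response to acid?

The infusion delivers 150 mL containing 15 mmol of acid, a rate of 30 mmol per hour. The stomach secretes roughly 2–5 mmol per hour when fasting and 20–40 at maximal stimulation, and the infusate's pH of 1 is close to that of very acidic gastric juice. This is therefore a strong challenge on a physiological scale, although it bypasses the bulb.

The main concern is that the leakiness might simply be a chemical burn. That would require acid to overwhelm the defences long enough to strip epithelium at the biopsy sites. Against 0.5 mmol of acid per minute, stimulated pancreatic, biliary and mucosal bicarbonate can supply roughly a few tenths of a millimole, while mucus, blood flow and transit add protection. Luminal pH should fall, as the recording will show, but extensive destruction within 30 minutes is unlikely. Denuded tissue would also be expected to lose much of its resistance and pass several times more dextran. Changes of 20% and 40% fit a largely intact, somewhat leakier epithelium, although minor villus-tip injury could contribute.

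Residual acid could also distort the assay, since fluorescein is pH-sensitive. However, a biopsy carries only microlitres of fluid into millilitres of roughly 25 mM bicarbonate, a large excess of buffer. Any quenching would also reduce apparent passage and could not explain the lower resistance.

The supported conclusion is that this acid exposure modestly impairs duodenal barrier function in healthy people, with increased permeability to both ions and 4 kDa molecules that is still detectable in tissue taken 30 minutes later. The saline visit accounts for intubation, volume and biopsy handling. The result applies to a sustained, high acid load, and assigning it specifically to tight-junction regulation would require histology and junction-protein measurements.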